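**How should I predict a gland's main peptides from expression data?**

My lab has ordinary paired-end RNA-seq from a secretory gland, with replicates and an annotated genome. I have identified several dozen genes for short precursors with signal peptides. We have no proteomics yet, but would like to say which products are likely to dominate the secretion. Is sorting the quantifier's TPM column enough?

**Best answer:** Sort on coding-sequence coverage instead. Some peptide genes have few coding reads but many in a long 3′ untranslated region. TPM includes both, so a minor product can look dominant.

From genome alignments, calculate each gene's mean per-base depth over its coding sequence alone. Divide by the sum for all coding genes, multiply by a million and average your replicates. Then check in a genome browser that your top candidates have reads over the mature peptide region. This correction has not been benchmarked, so verify it by mass spectrometry when possible.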